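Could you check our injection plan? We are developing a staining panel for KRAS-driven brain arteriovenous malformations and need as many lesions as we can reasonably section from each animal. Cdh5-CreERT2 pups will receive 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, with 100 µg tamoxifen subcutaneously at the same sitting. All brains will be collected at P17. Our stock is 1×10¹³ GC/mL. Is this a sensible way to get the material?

Yes, go ahead with 1×10⁹ GC. That dose causes trouble when mice must reach adulthood with a few separate malformations, because it produces nearly 60 per brain and shortens survival. Such work needs only about 3×10⁷ GC. You are collecting twelve days after injection and want plenty of lesions, so the heavy burden suits you. About two lesions per brain would only cost you more animals and sectioning time.

Dilute your stock 1:100 in PBS with 0.001% Pluronic F-68 to reach 1×10¹¹ GC/mL. Inject 10 µL under anaesthesia, and give the tamoxifen in corn oil as planned. Include Cre-positive littermates given empty vector and tamoxifen, so that you can see how the panel stains normal vessels.

Check the pups daily against your humane endpoints, and look for spinal cord and spleen bleeding at dissection. Confirm feeding arteries and draining veins in a few brains by latex infusion and clearing. The expected yield is approximate and lots differ, so count lesions in the first litter before scheduling the rest.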